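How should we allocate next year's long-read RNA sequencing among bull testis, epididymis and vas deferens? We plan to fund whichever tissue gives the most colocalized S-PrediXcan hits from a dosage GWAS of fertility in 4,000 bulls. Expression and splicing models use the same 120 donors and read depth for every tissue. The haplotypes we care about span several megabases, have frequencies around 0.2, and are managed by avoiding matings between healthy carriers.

Best answer: Unequal sampling often decides tissue rankings, but you've matched donors and depth.

All three counts, however, depend on one upstream test, which assumes that harm accumulates evenly with exposure. That kind of test is weak when harm appears only at the highest level, so anything tallied afterwards underrepresents those cases.

Your mating policy implies recessive haplotypes. At their frequency, a dosage scan keeps roughly a third of the chi-square signal, and loci that drop below significance never reach colocalization. You could end up choosing a tissue on one surviving locus, while neglecting the tissue in which the others act.

Rebuild the counts before dividing the money. Test reference homozygotes against everyone else, then alternate homozygotes against everyone else. Keep the more significant test per variant, changing the effect's sign when the reference test wins. Wherever this improves on the additive peak, feed the recessive statistics, including nonsignificant variants, to S-PrediXcan and coloc in all three tissues. It may look incompatible with dosage weights, but the weights describe how a haplotype changes RNA, and the statistics describe how it changes fertility. Those needn't share a mode of inheritance.

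The evidence is from one breed and the gene P values are rough, so check for inflation and count only significant hits with PP.H4 above 0.8, using about ±5 Mb around peaks with P < 5×10⁻⁸. Several genes can ride on one haplotype, so allocate the sequencing by distinct loci in that revised list.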